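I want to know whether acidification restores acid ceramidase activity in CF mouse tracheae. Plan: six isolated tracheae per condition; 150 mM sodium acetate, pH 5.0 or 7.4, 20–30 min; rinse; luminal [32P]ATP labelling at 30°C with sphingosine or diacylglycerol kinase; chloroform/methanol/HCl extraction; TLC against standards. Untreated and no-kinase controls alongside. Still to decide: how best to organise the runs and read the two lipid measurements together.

Let's first ask whether the buffer could make sphingosine by itself. Ceramide's amide bond needs strong acid or base and heat to hydrolyse at a useful rate. Half an hour at pH 5.0 will do essentially nothing, even relative to the small sphingosine pool, so we can dismiss that.

Next, these kinase assays were developed for extracted lipids dispersed in micelles near neutral pH. Our rinse, followed by the same buffered reaction mix for every trachea, takes care of pH. An intact surface does offer less access, especially for diacylglycerol kinase acting on membrane ceramide, so we are measuring accessible pools. That limits absolute quantification, but should affect both groups similarly. A sphingomyelinase-treated trachea would confirm that the ceramide signal responds.

Finally, lipid levels reflect both production and removal. Acid could also stimulate acid sphingomyelinase, replenishing ceramide and blunting its fall. That could blur the ceramide result, but making sphingosine from it still requires a ceramidase. A pH 5.0 arm with an acid ceramidase inhibitor, such as carmofur, would test the attribution.

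So we can go ahead, using separate tracheae or matched halves for the two kinases, with six animals per condition for each lipid. Each run should contain both pH treatments, untreated and no-kinase controls, and ideally wild type to define restoration, all sharing one ATP batch and standards on each plate. We read sphingosine-1-phosphate and ceramide-1-phosphate, resolved from phosphatidic acid, each against its own pH 7.4 control, without expecting a mole-for-mole exchange. Sphingosine rising and ceramide falling towards wild type supports restored activity, particularly if the inhibitor blocks both. An inhibitor-sensitive sphingosine rise with little ceramide change also fits, because the ceramide pool is much larger, whereas a ceramide fall alone would not establish it.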